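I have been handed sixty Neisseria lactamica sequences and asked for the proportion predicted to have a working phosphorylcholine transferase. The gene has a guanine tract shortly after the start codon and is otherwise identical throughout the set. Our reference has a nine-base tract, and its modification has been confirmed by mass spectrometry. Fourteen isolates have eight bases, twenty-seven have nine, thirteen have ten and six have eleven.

A hasty count by reading frame could overstate activity if it included tracts that differ from the proven allele by whole codons. Those change the number of residues, which can disable an enzyme, so I would hold a six or a twelve as unresolved until assayed. But my lengths only run from eight to eleven. The sole in-frame length is nine, and it encodes exactly the protein known to work. Everything else is an early frameshift. Ordinary frame scoring is right here, and I will report 27 of 60, or 45%, as predicted ON.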